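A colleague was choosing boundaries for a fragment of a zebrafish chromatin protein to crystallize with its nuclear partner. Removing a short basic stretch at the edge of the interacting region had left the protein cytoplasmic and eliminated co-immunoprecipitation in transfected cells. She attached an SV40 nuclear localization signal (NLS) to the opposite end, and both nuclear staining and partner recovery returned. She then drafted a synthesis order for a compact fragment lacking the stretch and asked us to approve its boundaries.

The usual reasoning says that a rescued deletion removed only an import signal, but the added NLS is also basic and might stand in for the stretch in binding, even from the opposite end. Her fragment would contain neither sequence and could fail to form the complex. That mechanism is unproven, but the rescue cannot justify the trim.

Our review recommends keeping the stretch and its flanks while she tests it in the full-length protein. If it fits the four-residue classical monopartite NLS core, she should leave basic positions one, two and four intact and change position three, which importin needs least. She should make an alanine version and a milder version, both without an added NLS, confirm nuclear staining, and repeat the co-immunoprecipitation beside wild type and the deletion.

If a nuclear mutant loses the partner, the stretch matters beyond import and belongs in the fragment, although direct contact remains unproven. If both mutants associate, trimming is still a gamble, because the untouched basic residues might support binding too.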